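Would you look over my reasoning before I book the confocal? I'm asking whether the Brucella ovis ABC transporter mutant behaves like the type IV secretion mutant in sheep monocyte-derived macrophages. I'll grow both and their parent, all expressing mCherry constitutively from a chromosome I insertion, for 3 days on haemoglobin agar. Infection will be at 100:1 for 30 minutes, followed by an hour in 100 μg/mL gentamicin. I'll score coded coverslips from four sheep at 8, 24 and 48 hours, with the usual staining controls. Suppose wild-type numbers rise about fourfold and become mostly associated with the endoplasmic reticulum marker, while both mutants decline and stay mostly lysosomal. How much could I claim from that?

On its face, that says both mutants fail to escape the lysosomal route and establish the compartment where the parent multiplies. Could mCherry be producing that? Constant expression can cost some fitness, but all three strains carry the same chromosomal insertion, and your tagged parent still increases fourfold and reaches the ER marker. The label would have to cripple both mutants selectively while leaving the parent competent, which is a stretch for a single-copy reporter. A shared burden might trim the absolute numbers, but it wouldn't readily create opposite fates.

With coded scoring and agreement across four sheep, you could claim that the transporter mutant resembles the secretion mutant in intracellular survival and trafficking over 48 hours. Complementation would tie each defect firmly to its deletion. The resemblance wouldn't show that the transporter acts through type IV secretion, since many different defects end in a lysosome, and that claim would need VirB expression or effector delivery measurements.

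The straightforward reading holds as a shared phenotype, so go ahead and book the confocal.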